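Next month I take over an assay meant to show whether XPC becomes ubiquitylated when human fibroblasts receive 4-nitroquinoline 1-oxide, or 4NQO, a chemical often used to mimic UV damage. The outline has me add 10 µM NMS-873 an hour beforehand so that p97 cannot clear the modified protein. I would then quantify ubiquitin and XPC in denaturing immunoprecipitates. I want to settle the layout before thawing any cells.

The outline assumes that blocking clearance can only add to my signal. Yet after UV, human cells pretreated with NMS-873 ubiquitylate both XPC and DDB2 less well. If that carries over, I could get a nearly empty lane and wrongly decide that 4NQO does nothing to XPC. Suppression hasn't been established for this stimulus, and inhibitor results aren't consistent between labs, so I need a direct comparison.

I'll split the fibroblasts into DMSO and NMS-873 groups. After the hour, half of each group will get 4NQO and half will get its solvent. All four samples will be harvested together and run on one gel.

My number for each sample will be its ubiquitin-to-XPC ratio divided by the same ratio in cells given only solvents. I won't substitute the amount of XPC on chromatin, since retention doesn't measure ubiquitylation.

An equal or larger 4NQO response with NMS-873 means I can follow the outline. A smaller response means I cross out the pretreatment and measure XPC ubiquitylation without it.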